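Dear student,

How can a collagen fibril seem to stretch further without ending up any longer? Its stretch is calculated from a repeating spacing, seen with X-rays, relative to the starting value. The glycating chemical methylglyoxal shortens the starting spacing, so treated tendon earns a larger percentage for reaching the same endpoint.

Protein binding assays can hide a difference by a related route. The partner captured on beads is divided by the amount of capturing protein recovered, but good binding can help that protein survive stringent washes. The normal partner is divided by more, and its lead over a defective mutant narrows. In each case, part of the result comes from the quantity that was trusted to hold still.

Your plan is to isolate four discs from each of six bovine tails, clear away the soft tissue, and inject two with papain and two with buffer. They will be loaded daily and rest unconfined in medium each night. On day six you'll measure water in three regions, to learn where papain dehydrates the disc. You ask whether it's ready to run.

You are trusting something to hold still too, and if it doesn't, its movement will be reported as your effect. The buffer discs are your starting spacing and your recovered protein, except that culture, rather than the treatment, is what moves them. Their outer annulus can become wetter than fresh tissue while papain-treated annulus stays about where it began. Your map would then show dehydration in a region with normal hydration. Some labs see this and others don't, so find out in your own chambers.

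Keep the buffer group, since it controls for injection and culture, but take a fifth disc from each tail and randomly assign one of the five to day 0. Wash it like the others and sample it on dissection day. Weigh about 50 mg per region immediately, then lyophilize to constant mass. Compare both cultured groups with it, region by region and allowing for animal. If buffer lies above it and papain below, report both contributions, and count only papain's fall below day 0 as water lost.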